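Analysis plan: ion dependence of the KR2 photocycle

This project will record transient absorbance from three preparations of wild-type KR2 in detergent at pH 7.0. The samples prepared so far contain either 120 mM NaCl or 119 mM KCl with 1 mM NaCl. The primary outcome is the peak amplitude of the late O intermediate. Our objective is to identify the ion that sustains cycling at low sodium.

Conventionally, activity in KCl is attributed to residual sodium or protons, which overlooks KR2's weak potassium pumping. We will therefore add a condition containing 1 mM sodium and 119 mM non-transported N-methyl-D-glucamine, matched for pH and ionic strength. Potassium's contribution will be defined as the O amplitude in KCl minus that in this reference. Because O can vary independently of transport, its absence will not count as proof of proton pumping. Since published findings are inconsistent, the analyst must verify the assignment by potassium titration at constant sodium.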